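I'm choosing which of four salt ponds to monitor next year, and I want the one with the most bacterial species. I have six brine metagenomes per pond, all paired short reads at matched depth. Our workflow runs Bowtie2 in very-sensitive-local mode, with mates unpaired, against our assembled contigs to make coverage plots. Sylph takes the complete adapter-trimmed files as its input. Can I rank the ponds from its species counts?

Most people would rank the ponds by mean Sylph richness, and that is appropriate here. Those Bowtie2 settings matter when they are used to discard human reads from host-rich samples, where species counts can drop by around two-thirds with little change in composition. Your alignment only feeds coverage plots, and Sylph receives every trimmed read, so you need no comparison of host filters. Use one database and the same Sylph settings throughout, calculate each pond's mean with a confidence interval, and choose the richest, treating close results as ties.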